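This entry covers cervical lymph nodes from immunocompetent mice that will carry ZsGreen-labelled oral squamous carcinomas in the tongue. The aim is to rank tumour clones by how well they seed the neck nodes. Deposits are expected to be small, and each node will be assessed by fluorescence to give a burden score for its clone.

Check whether follicular dendritic cell (FDC) networks carry reporter before ranking any clones. They are known to accumulate tdTomato from EO771 tumours in female C57BL/6 mice, irrespective of metastatic ability. Our model has to be checked separately, since such signal would make clones look alike and a CD45-negative rule would not reliably remove it.

1. Harvest at equal primary sizes and log elapsed days, so that size does not distort the ranking.
2. Fix several nodes per clone and cryosection three levels or more, because deposits are focal.
3. Apply CD21/35, IgD and DAPI to show networks, follicles and nuclei.
4. Treat nodes draining unlabelled tumours identically to define background. Make sure that networks stain and labelled tumour stays green, so that a negative result is meaningful.
5. Exclude network signal if it exceeds background. Check macrophages regardless, since they can also hold reporter.
6. Count whole, nucleated, ZsGreen-filled cells lacking CD21/35, because transferred protein is not metastasis.

This scoring is our recommendation, without a formal comparison to bulk or flow readouts. Rank the clones by these counts.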